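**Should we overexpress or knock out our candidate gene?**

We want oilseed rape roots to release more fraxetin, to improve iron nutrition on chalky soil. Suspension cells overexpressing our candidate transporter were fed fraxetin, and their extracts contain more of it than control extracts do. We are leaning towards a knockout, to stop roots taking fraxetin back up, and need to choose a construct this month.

The usual approach is to read higher cellular fraxetin as uptake and design accordingly, but this ignores the glycosides, which may be most of the cellular total. An exporter can lower that total while raising free fraxetin. Knocking it out would then reduce the secretion you want. The evidence for this reversal is narrow, so test your own lines first.

Identify derivatives by LC-MS of fed and unfed controls. Repeat the feeding with density and induction matched, filter, and promptly freeze cells and medium. Quantify fraxetin and its glycosides in the medium and in acidified methanol extracts of the cells, calibrating glycosides with fraxin. Sum all forms in moles, then divide the cell total by the cell-plus-medium total. Make sure the lines return similar proportions of the dose.

If overexpression lowers this fraction and enriches the medium, the evidence favours export and an overexpression construct. The reverse makes a knockout worth testing. An unchanged fraction justifies neither. Where possible, confirm in silenced roots, where losing an exporter should cut exudation and increase stored glycosides.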